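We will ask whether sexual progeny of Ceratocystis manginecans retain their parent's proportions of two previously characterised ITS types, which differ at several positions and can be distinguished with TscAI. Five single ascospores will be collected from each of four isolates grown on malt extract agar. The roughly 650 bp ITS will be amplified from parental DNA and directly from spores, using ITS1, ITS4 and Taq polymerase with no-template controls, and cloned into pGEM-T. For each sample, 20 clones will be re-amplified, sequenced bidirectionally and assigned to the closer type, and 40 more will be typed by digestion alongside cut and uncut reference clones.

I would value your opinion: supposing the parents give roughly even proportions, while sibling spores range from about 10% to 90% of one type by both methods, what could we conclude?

Let's put each source of scatter beside the observed spread. With 60 clones per sample and a true proportion of 50%, the standard deviation is about 6.5 percentage points. Twenty spores should then span roughly 37% to 63%. Values of 10% and 90% lie six standard deviations out.

Could Taq manufacture the difference? At roughly one error per 1,000 bases in the final product, we expect up to about one change per clone. But only around 1% of clones or fewer would be altered at the restriction site, and switching several diagnostic positions is far rarer. Late in PCR, reannealing and template switching can also produce mixed clones, but these mostly blur assignments. Neither process plausibly shifts proportions by 40 points in both directions.

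The more serious question is whether we run short of template in one spore. Sequencing and digestion share the original PCR, so their agreement cannot exclude an early sampling accident. However, one nucleus carries roughly 50 to 200 rDNA repeats. With 100 templates, early amplification adds at most about five points of scatter, taking the total to around eight. To span 10% to 90%, we would need only about five effective templates. Poor lysis could do that, but the repeats sit together in one array, and repeated heating gives many chances to copy them once it is exposed. Such a bottleneck is the less likely explanation, particularly if the spores amplify reliably.

We can therefore reasonably conclude that individual progeny do not consistently retain the parental culture's ITS proportions. Typing bulk DNA from some single-spore cultures would confirm this independently of spore lysis. The result fits unequal crossing over or gene conversion during the sexual cycle, but does not establish the mechanism or timing, since the parental figure averages many nuclei that might already differ.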